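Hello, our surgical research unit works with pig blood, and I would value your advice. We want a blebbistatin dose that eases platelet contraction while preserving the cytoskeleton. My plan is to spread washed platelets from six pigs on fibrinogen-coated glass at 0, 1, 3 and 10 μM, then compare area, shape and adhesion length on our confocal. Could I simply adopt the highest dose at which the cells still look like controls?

Please do not choose by appearance. In healthy human platelets on fibrinogen-coated glass, mild myosin inhibition loosens actin bundles and vinculin clusters and dims myosin clusters, while confocal morphology stays normal and adhesion length barely changes. Whether pig platelets respond alike is an open question, so assume that their shape could hide the same changes.

1. Divide each animal's platelets among your doses, using vehicle for zero. Spread for 60 minutes at 37 °C in Tyrode's HEPES with 1.8 mM CaCl2.
2. Wash, fix for 15 minutes in 3% paraformaldehyde and permeabilize. Stain every condition together, since labelling differences alter these measurements.
3. For τSTED, label actin with Star635P-phalloidin and myosin IIA with Alexa Fluor 594, using an antibody that recognizes the pig protein. Acquire 20 nm pixels.
4. Draw profiles at right angles to bundles and divide cumulative actin intensity by width. Threshold myosin clusters and take their median intensity.
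5. For STORM, label vinculin with Alexa Fluor 647, postfix for 10 minutes in 2% paraformaldehyde and image in photoswitching buffer. Run DBSCAN inside adhesions, beginning with a 17 nm radius and a 15-point minimum. Report cluster area and localization density.
6. Measure contraction separately on micropost arrays, because packing is not calibrated against force. Human platelets lose about half their force at just 1 μM without changing spread area.

Compare dose groups, looking for lower actin intensity per width, dimmer myosin and larger, sparser vinculin clusters. Your 3 μM group also tests the assay: look for lower actin intensity per width than in vehicle from the same pigs. Without that drop, normal packing is no evidence of preservation, and you should leave that claim out. With it, adopt a dose as structure-preserving only if it reduces force while all three packing readouts match vehicle.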